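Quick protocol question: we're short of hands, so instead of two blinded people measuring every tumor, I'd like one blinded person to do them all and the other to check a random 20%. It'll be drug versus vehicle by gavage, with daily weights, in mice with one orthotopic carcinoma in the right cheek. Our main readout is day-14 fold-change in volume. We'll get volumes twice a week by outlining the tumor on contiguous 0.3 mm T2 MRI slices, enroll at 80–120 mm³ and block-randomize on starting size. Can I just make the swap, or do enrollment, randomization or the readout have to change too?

With one person outlining every scan, any habit of drawing generously or tightly applies to both arms and to both time points. A proportional bias cancels in the fold-change, and a fixed boundary offset should affect the arms similarly because starting sizes are balanced. What you give up is the averaging of two readers' random errors. A tumor of 80 to 120 mm³ is about 6 mm across and spans roughly twenty contiguous slices, so tracing noise is likely to be small beside the variation in growth between mice.

The more serious question is whether something besides tumor size differs between the arms and affects the outline. A drug that causes weight loss could thin the cheek, which would matter for calipers because they include skin and underlying tissue. MRI lets the reader trace the tumor itself, including its deep extension, and daily weights will reveal toxicity or trouble eating. Both arms receive gavage, so handling is matched. Treatment could alter edema or necrosis and hence the T2 margin, but two readers would face the same images, so full duplication offered little protection against that. Visible shrinkage might also hint at allocation, but equally so for either staffing arrangement.

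Gradual drift in one reader's habits is possible, though block randomization keeps the arms moving through the study together, and the random 20% gives an independent measure of agreement. The scans also remain available, so a disputed outline can be revisited without repeating any animal work. Enrollment measurements precede allocation, which means errors near the size limits cannot systematically favor the drug, and any regression toward the mean applies to both arms. Nothing in the entry window or the day-14 ratio depends on having two measurements of each tumor.

Go ahead and make the swap, with one blinded reader doing all the tumors and the other checking a random 20%. Enrollment, randomization and the readout can stay as they are.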